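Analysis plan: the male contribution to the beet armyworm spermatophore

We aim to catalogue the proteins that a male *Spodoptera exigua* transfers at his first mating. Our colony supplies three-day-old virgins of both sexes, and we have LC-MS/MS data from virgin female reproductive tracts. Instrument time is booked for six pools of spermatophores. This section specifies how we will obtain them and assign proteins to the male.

We will analyse spermatophores completed outside the female. Dissected ones carry her secretions, which rinsing may not remove, and subtracting our female list would discard proteins made by both sexes.

Pairs will mate for five minutes during the dark period. We will then ease them apart and keep each male alive in a clean container, where he continues building his spermatophore. Once complete, it will be collected with clean forceps, snap-frozen after a short, fixed delay, and extracted with protease inhibitors.

Because completion time and success rate are not established, pilot pairs will set our schedule. We will record when growth stops and compare the bulb, neck and filling with specimens dissected immediately after natural matings. Damaged or partial specimens will be excluded.

Searches will allow semi-tryptic peptides, since cleavage occurs even without the female, pointing to male proteases.

Purity is inferred, and the protein evidence covers only one accessory gland protein. We will therefore check the catalogue against natural spermatophores and virgin tracts of both sexes, flagging shared proteins without deleting them.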